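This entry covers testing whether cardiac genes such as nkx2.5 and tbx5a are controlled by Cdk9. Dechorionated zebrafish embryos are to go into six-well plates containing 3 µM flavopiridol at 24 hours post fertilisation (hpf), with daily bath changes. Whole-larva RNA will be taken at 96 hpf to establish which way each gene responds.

1. **Collect at about 27 hpf as well as 96 hpf, with same-age vehicle pools.** Despite bath changes, polymerase II phospho-Ser2 returns to normal by 96 hpf, and gata4 ends up elevated after first falling. Other genes follow their own courses.
2. **Measure transcripts and phospho-Ser2 both times.** One good blot cannot exclude rebound, which MCL1 shows in seliciclib-treated colon cancer cells under continued suppression.
3. **Validate reference RNAs and include total polymerase where possible.** Housekeeping transcripts can drop, and polymerase abundance affects the phosphorylation signal.
4. **Establish inhibition if phosphorylation never falls.** Without it, the RNA cannot answer the question.
5. **Accept 96 hpf if suppression is undiminished and the RNA change holds.** Log recovered phosphorylation, or fading, reversed or late-only changes, as responses to extended dosing, because these checks identify no cause.
6. **When times conflict, try the earliest confirmed inhibited sample for direction.** Even one day can be too long.
7. **Follow up genetically before naming Cdk9.** Flavopiridol has other targets, and a weak knockdown can miss a real dependence, so quantify the protein removed.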